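Dear student,

A yeast geneticist who maps binding by fusing a protein to a DNA-cutting enzyme naturally assumes that the free enzyme provides a steady background. Yet a mutation can raise that control's abundance and cutting. Divide by it, and a protein that is still bound seems to have left. Any gain in a reference can read as a loss in the sample.

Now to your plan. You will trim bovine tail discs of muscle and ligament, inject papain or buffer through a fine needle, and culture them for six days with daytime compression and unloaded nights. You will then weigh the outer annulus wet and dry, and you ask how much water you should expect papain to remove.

Your buffer discs correspond to the free enzyme, since they too respond to the experiment. Their outer annulus can swell beyond its fresh water content, probably because the surrounding tissue is gone. Papain discs can stay near the native level, for unknown reasons. You may therefore find a convincing gap with no water removed at all.

Labs disagree about this swelling, so check for it. Randomize each tail's discs among day 0, buffer and papain, wash them alike, and sample the first group before culture. Report all three pairwise differences. Call it dehydration only if papain tissue falls below day 0. If it matches day 0 within a preset margin while the controls rise, write that it lacked the swelling associated with culture.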